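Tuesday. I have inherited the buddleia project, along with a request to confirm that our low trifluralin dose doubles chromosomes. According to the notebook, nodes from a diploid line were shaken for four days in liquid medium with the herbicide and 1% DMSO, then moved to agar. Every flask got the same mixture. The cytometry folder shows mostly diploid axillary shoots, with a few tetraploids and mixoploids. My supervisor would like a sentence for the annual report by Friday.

What catches my eye is that every flask had trifluralin, so nothing shows what four days of shaking in DMSO does alone. I want to say that diploid stock and axillary buds leave no other explanation, but that handling can yield tetraploids and mixoploids without a drug. The evidence is slim, and stress is only a guess at the cause. Still, a background of a few percent could cover everything in this folder. I cannot borrow a correction from another plant, so I need a new run.

First, I will check untreated stock shoots in case the line is already mixoploid.

Second, I will divide one batch of nodes among several trifluralin concentrations and a drug-free group. All get the same DMSO, shaker, four days and transfer schedule.

Third, the drug-free group must be as large as the others. If I see no polyploids in n shoots, my 95% ceiling is about 3/n. I need about 60 survivors to bring that down to 5%, so I will cut extra nodes against shaking losses.

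Fourth, and above all, the controls go through the cytometer exactly as the treated shoots do. Merely counting how many live would leave me where I am now. I will take one shoot per surviving node and list tetraploids, mixoploids and octoploids separately.

Fifth, I will work out tetraploids per starting node and per survivor, subtract the control values, and put confidence intervals on the differences. Counts will be small, so I will use Fisher's exact test. Deaths get the same comparison.

Finally, I will look across doses. A climb would support a drug effect, and so would a plateau well above the control.

For Friday I can write, "Polyploids were recovered after treatment, but trifluralin's contribution has not been determined." Saying it failed would be equally unfounded. Meanwhile I will keep the tetraploids, since the breeders can use any that prove stable.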